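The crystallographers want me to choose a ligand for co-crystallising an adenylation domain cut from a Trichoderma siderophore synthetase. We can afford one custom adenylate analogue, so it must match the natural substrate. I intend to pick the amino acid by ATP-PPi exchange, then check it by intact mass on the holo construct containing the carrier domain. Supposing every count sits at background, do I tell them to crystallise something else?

That decision would rest on exchange alone, which can miss a functional domain. I'll rescreen by hydroxylamine trapping, since it needs only the forward reaction: 10 µM enzyme, 5 mM substrate, 10 mM ATP, 15 mM MgCl2 and 150 mM hydroxylamine, pH 8.0, for 16 h at 30 °C. Then I'll add acidic ferric chloride, spin and read at 540 nm against blanks.

A fungal glycine-activating module attaches several residues with excess substrate, obscuring the single-residue shift, so my MS needs both two equivalents and excess. I'll order the analogue matching the amino acid that traps and loads.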